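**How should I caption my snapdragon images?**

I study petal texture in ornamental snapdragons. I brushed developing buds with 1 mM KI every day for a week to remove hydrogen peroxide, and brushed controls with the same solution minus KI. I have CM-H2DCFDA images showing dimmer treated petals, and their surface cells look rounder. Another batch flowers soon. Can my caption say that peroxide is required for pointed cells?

**Best answer:** Removing one reactive oxygen species can increase another. In Arabidopsis petals, days of KI treatment lower the H2O2 signal but raise the superoxide signal, even though H2O2 forms downstream of superoxide. Your single stain cannot reveal such a shift.

Evidence for the rise rests on images, laboratories disagree, and KI can lower superoxide staining in roots that overproduce these species. You therefore need to establish the direction in snapdragon at your own dose and schedule.

Run mock, KI and 5 mM n-propyl gallate groups. Divide matched mature petals between 40 µM dihydroethidium (DHE) for superoxide and 10 µM CM-H2DCFDA, each for 30 minutes in 50 mM phosphate buffer, pH 7.4. Wash the latter three times. Choose DHE gain using KI tissue, which may be much brighter, and CM-H2DCFDA gain using mock tissue. Hold both settings constant.

For each dye, calculate (treated − background)/(mock − background). Propyl gallate scavenges superoxide and should push the DHE ratio below one. If KI pushes it above one, your caption should give both changes, since either could explain the rounding.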